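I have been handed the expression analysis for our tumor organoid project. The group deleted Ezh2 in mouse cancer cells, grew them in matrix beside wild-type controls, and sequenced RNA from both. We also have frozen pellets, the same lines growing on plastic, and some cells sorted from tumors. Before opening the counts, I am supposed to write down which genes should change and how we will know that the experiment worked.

I should base my predictions on 3D cultures, and verify the deletion by blotting for EZH2 and global H3K27me3. My reflex would be to make Hox induction the positive control, but that could condemn a good knockout. In KRAS-driven, Trp53-null lung adenocarcinoma, Hox genes rise on plastic yet stay off in organoids and tumors. Null organoids keep some H3K27me3, mostly at promoters, including those of Hox, Sox and Nkx genes.

If our model is comparable, then, I expect silent Hox clusters and movement in tissue-lineage genes that lose the mark, as Foxp2 does in lung. This rests on one mouse model, so I need our own H3K27me3 map.

I will read absolute Hox counts before filtering and label silent genes as unexpressed, ignoring their fold changes. Then I will compare null with wild type separately in each system, since pooling could cancel opposite responses. My candidates will be genes that rise in both organoids and tumors and lose at least half their peak signal. Restoring active EZH2 should repress them, while an inactive mutant should not.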